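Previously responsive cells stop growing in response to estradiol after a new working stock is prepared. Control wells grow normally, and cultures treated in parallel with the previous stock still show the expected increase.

The new stock is almost certainly at fault, most likely through a weighing or dilution error, since the old one still works on the same cells. Check the calculation, units and source label, then remake it. Estradiol is 272.4 g/mol, so 2.72 mg/mL in ethanol gives 10 mM. Weigh at least 10 mg, dissolve completely, and dilute serially to 1 µM for a 1:1000 addition giving 1 nM.

Next most likely is loss during preparation. Estradiol dissolves poorly in water and can stick to plastic and filters, so keep intermediates in ethanol, skip filtration, and add it to medium just before use. Warm and mix the master stock before sampling in case it has crystallized.

If you used a different bottle of powder, confirm that it is 17β-estradiol. The 17α isomer is much weaker, and the water-soluble cyclodextrin form is mostly carrier by weight. If the solvent changed and your controls didn't receive it, test that alone too, keeping it at 0.1% or less.

To separate these, run the old, suspect and remade stocks on one plate in tenfold steps from 1 pM to 100 nM, with matched vehicles and a mixture of old and suspect at your usual dose. A curve shifted right means too little estradiol, while a flat one suggests almost none or the wrong compound. If the suspect stock also blocks the old one's effect, look for a toxic contaminant or a large overdose. For a same-day check of the master, 100 µM in ethanol should read about 0.2 at 280 nm in a 1 cm quartz cuvette, although this won't distinguish the isomers.

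If the remake also fails, buy fresh powder and solvent. Meanwhile, use the old stock for essential work, reserve some as a reference, and repeat any experiments that used the suspect one. Store the replacement at −20°C in tightly capped amber glass vials.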